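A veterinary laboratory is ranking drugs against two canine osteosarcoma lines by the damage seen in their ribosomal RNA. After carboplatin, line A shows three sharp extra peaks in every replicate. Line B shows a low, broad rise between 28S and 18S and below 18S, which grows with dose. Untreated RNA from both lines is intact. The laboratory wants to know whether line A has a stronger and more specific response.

Test the assayed cultures for Mycoplasma by PCR before comparing the lines.

Question 1. Why does line A prompt this test, despite its consistent replicates and intact controls?

Answer. Infection can change drug-induced degradation into a few sharp peaks and may exaggerate its extent. Replicates share whatever their stock carries, and infected cells can have intact RNA until treated.

Question 2. Should line B be rejected as a poor preparation?

Answer. No. Broad fragmentation is what chemotherapy usually causes in clean cells. Its rise with dose, alongside intact controls extracted at the same time, argues against damage at the bench.

Question 3. If line A tests positive, what would settle the comparison?

Answer. Obtain a clean stock, or cure the line and confirm a negative test, then treat both lines again. Replacement of the peaks by a broad rise implicates infection. Persistent peaks merit study, since apoptosis and antiviral responses can also generate them. The infection effect rests on limited evidence from human cells, so the laboratory needs this repeat to know whether it applies in dog cells.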